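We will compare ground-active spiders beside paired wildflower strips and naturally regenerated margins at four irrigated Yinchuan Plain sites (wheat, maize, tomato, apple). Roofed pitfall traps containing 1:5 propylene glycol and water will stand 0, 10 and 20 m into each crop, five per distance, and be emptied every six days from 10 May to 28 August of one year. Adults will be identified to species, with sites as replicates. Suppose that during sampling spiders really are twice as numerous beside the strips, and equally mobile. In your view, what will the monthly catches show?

Pitfall catches reflect abundance, movement and the chance that a spider reaching a trap is retained and identified. With mobility equal, a twofold difference in abundance should carry through unless the traps work differently beside the two margin types.

The fluid is only about 17% propylene glycol, which is a weak preservative, and it will lose water in a dry Yinchuan summer. Some specimens may soften over six days, and the fluid or decaying catch may attract some insects. However, the roofs reduce heating, evaporation concentrates the glycol, and adult spiders are identified largely from hardened genital structures that outlast soft tissue. To erase the difference, traps beside the strips would have to lose half their spiders relative to the others. That is implausible with the same fluid and interval in the same crop.

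Roofs also provide shade and shelter, which may favour certain species, but do so in both treatments. They will not keep out irrigation water flowing over the ground. Flooding could spoil individual collections, but would bias the comparison only if it repeatedly affected one side of the pairs. Expressing catches per working trap-day handles these losses and the unequal sampling time in each month.

An unusually hot or wet season could change total numbers and the benefit of the strips. Paired margins share the same weather, however, and the twofold difference is stipulated for the period sampled. The single year therefore limits generalisation to other years without distorting this comparison.

The monthly catches should show roughly twice as many spiders beside the wildflower strips as beside the naturally regenerated margins. Totals will rise and fall with season, crop and harvest, and ratios will scatter around two, especially when catches are small, but no systematic loss or reversal of the difference is expected.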